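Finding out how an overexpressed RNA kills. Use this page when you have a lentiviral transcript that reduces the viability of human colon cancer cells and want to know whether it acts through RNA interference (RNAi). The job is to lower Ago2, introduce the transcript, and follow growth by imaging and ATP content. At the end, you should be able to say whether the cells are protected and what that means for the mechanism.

Always include a seed-acting shRNA delivered like your transcript. In HCT116 derivatives, Ago2 loss protects against transfected seed-acting siRNAs but leaves lentiviral shRNAs toxic. An siRNA that stops working therefore cannot show that your transcript's remaining toxicity is independent of RNAi. Results vary between labs, and these steps check how your own cells behave.

1. Reverse-transfect 150,000 cells per well of a 24-well plate with 25 nM Ago2 or control siRNA pool. The control pool accounts for transfection stress.
2. After 48 hours, transduce in 8 µg/ml polybrene. Give separate wells transcript or empty-vector virus at 50% by volume, or shL3 or scrambled shRNA virus at MOI 3. The seed-acting shL3 matters most, because it shows whether knockdown protects against an expressed guide.
3. Beginning 48–72 hours after transduction, select in 2 µg/ml puromycin for 48 hours, then reseed in quadruplicate. This keeps untransduced cells from masking toxicity.
4. In parallel, reverse-transfect knockdown and control cells with 10 nM seed-acting or non-targeting siRNA. This reveals whether your transfected and expressed controls disagree.
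5. Blot for Ago2 96 hours after the first transfection, since poor depletion also prevents rescue.
6. Image confluency every 4–6 hours. Read ATP 96 hours after step 4 for siRNAs and 120 hours after reseeding for vectors. Divide by the matching negative control to allow for the knockdown's own effect on growth.
7. Read shL3 before the transcript. If both stay toxic, the experiment neither excludes nor proves RNAi. If shL3 is rescued and the transcript is not, you have evidence against RNAi, though not proof, because even identically delivered shRNAs can differ in Argonaute dependence.

Record a rescued transcript as Ago2-dependent. Record an unrescued one as evidence against RNAi only when shL3 is rescued in the same run, and otherwise enter its mechanism as unresolved.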